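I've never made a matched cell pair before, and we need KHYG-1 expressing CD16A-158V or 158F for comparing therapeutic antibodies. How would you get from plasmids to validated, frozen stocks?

I would make lentiviral pools and sort them to similar CD16 expression, allowing six to eight weeks. Use sequence-verified plasmids differing only at residue 158 (176 in the precursor), with an EF1 alpha promoter and IRES-linked puromycin resistance. Pools avoid clonal differences in killing.

Grow authenticated, mycoplasma-free KHYG-1 in RPMI with 10% FBS and about 100 to 200 U/mL IL-2, and confirm they are CD16 negative. Package both vectors and an empty control in 293T cells under your approved containment. Transduce in parallel at several doses, spinning at 800 to 1,000 g for 90 minutes with about 8 µg/mL protamine sulfate. If efficiency is poor, try RetroNectin, or nucleofect a transposon system.

After three days, select with the lowest puromycin dose that kills parental cells. Sort both pools through the same narrow 3G8 gate, avoiding MEM154 for matching because it strongly favours V. Even 3G8 binds V somewhat better, so the match is approximate. Expand for two weeks and aim for medians within about 20%.

Sequence each transgene from the cells, and trust that over MEM154, which may barely stain even the V pool if receptor density is low. Then titrate rituximab against Raji in a four-hour assay at around 5:1, including no-antibody and empty-vector controls. Expect similar background killing and usually a lower EC50 for V.

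Freeze about twenty vials each at five million cells in 90% FBS with 10% DMSO. Thaw one of each to recheck expression, killing and mycoplasma, and return to fresh vials every four to six weeks.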